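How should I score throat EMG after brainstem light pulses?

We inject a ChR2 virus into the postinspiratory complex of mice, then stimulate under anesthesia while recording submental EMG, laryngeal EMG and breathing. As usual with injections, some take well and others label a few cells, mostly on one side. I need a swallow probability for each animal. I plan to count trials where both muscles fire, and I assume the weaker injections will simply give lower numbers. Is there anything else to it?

Best answer: Bursts on both channels can arise in more than one way. Light may trigger a swallow, which runs to completion with the submental peak first. With sparse, uneven expression, it may instead drive both muscle groups only while it is on, with the laryngeal peak first, possibly because the swallow pattern generator is incompletely engaged. Your rule would count both, so a poorly transfected mouse could score highly without swallowing at all.

1. Record water-evoked swallows as each animal's timing reference. If water fails, check whether anesthesia is too deep.
2. Vary the pulse length, for example with 25 pulses at each of five durations from 40 to 200 ms. Cover the respiratory cycle, remembering that failures late in expiration say little.
3. Calculate lag = laryngeal peak time − submental peak time.
4. Note whether activity outlasts short pulses, and regress burst duration on pulse duration for each mouse and response pattern.
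5. Use four categories. A **swallow** has a positive lag, outlasts short pulses and has a slope near zero. An **atypical mixed response** has clear bursts on both channels, a negative lag and a positive slope, and stays within the pulse. **Laryngeal activation** also follows the pulse but is mainly laryngeal. The last is **no response**. Laryngeal activation can include some submental activity, so flag doubtful trials.
6. Confirm that your rules accept the water swallows. Do not demand equal size, since real light-evoked swallows can be about a third shorter with half the submental amplitude.
7. Count transfected neurons on each side, blind to the EMG, and relate response type to total and asymmetry.

Above all, keep the atypical category and report those mice separately. Merging it with laryngeal activation hides the abnormality.

The evidence is thin, supports no cell-count cutoff, and does not separate low count from asymmetry. Comparing unilateral with bilateral light in well-transfected mice would help you check.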